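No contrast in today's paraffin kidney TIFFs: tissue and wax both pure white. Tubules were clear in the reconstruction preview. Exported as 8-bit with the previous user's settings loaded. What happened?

Almost certainly, the previous user's intensity range clipped your export. Its maximum was below the values of both wax and kidney, so both became 255. The clear preview means your scan is fine, and you shouldn't need to repeat it.

To confirm, open a TIFF in Fiji and hover over tissue and wax. If both read 255, the detail is gone from those files and you need to export again. If the values differ, it is only the display, and resetting Brightness/Contrast will fix it.

- Reopen the reconstruction, or reconstruct from the raw projections if only the TIFFs were saved.
- Reset the output range using the histogram. Put the minimum just below the wax peak, or below air if you need it for calibration, and the maximum comfortably above the brightest tissue.
- Choose 16-bit, because wax and tissue are close in intensity. You still need the right limits, as 16-bit can clip too.
- Check a few slices from the top, middle and bottom before running the whole stack.

If you reconstruct again, also check for inherited alignment, ring correction and beam hardening values. Save your own preset and use the same range for all kidneys scanned under the same conditions. Copy the raw projections somewhere safe now, in case the shared computer gets cleared.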